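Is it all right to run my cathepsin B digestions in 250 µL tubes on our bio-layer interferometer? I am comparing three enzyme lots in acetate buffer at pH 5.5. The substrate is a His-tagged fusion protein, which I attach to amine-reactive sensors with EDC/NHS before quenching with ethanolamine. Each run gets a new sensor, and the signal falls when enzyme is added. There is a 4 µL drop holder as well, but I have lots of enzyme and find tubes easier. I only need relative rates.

Yes, tubes are fine. They cause trouble at pH 5.5 when a substrate hangs on Ni-NTA by its His tag. Acid loosens that bond, intact protein drifts away, and the loss reads as digestion. That is the case for moving the final wash and reaction into drops.

Your substrate is attached through covalent amide bonds. Its tag plays no part in holding it, and mild acid will not release it, so carry on as planned.

1. After quenching, wash off unattached protein and record a steady baseline in a tube of reaction buffer.
2. Transfer the sensor to 250 µL of enzyme diluted in that buffer, keeping the shaking speed constant.
3. Fit the initial straight segment, trying about 2 to 10 seconds.
4. Calculate −Δsignal/Δtime in nm/s and subtract the rate of a tube blank containing buffer or inhibited enzyme.

Compare the lots at matched substrate loading and at a concentration where doubling the enzyme doubles the rate. Expect some signal to remain at the end, because fragments tethered to the surface cannot leave.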